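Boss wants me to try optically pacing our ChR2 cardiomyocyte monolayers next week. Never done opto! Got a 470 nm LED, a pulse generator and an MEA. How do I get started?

Start with 10 ms pulses at about 1 mW/mm², paced 20 to 30% faster than the spontaneous rate, since you can't easily pace below it. Use a confluent, synchronously beating monolayer at 37 °C. Added retinal usually isn't needed.

This week, connect the pulse generator to the LED driver's TTL input and split that signal into the MEA's auxiliary input for timestamps. Borrow a power meter, measure at the cell plane and divide by the illuminated area. Then flash an MEA containing only medium, because light on electrodes produces artifacts that can resemble capture.

On the day, let the cells settle for 15 minutes and record a baseline. Step from roughly 0.1 to 5 mW/mm², giving 30 pulses per level. Find the lowest intensity at which every pulse triggers a beat, then work at twice that. Increase the rate in 0.5 Hz steps until beats drop out, and allow a minute at each rate before measuring field potential duration. Confirm contractions under red light.

If capture is patchy, try 20 ms pulses, focus the light more tightly and check expression. Illuminating the whole dish is easiest for rate control, but for conduction velocity, use a 1 to 2 mm spot away from the electrodes, which also reduces artifacts. Include a monolayer without ChR2 as your negative control.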